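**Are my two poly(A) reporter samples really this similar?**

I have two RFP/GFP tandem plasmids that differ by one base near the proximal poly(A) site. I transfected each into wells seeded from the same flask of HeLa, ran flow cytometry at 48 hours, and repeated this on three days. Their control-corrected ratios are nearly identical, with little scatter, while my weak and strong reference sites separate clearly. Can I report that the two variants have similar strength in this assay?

**Best answer:** Yes. A similar readout would be suspect if you were comparing different cell lines, because transient reporters can hide differences between lines that piggyBac integration can reveal. All your wells came from one HeLa flask, however, and transient transfection is adequate for ranking sites within one line.

Carry on with your existing data. Use the median log2(RFP/GFP) of RFP-positive cells, corrected with your control, and treat each day as a replicate. Report the difference between variants with its confidence interval, and show the reference sites alongside for scale.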